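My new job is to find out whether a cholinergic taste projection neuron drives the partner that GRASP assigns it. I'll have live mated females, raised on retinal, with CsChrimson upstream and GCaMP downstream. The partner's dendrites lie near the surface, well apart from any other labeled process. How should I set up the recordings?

Stray fluorescence from neighbors is the obvious concern, but these dendrites are too isolated for that.

I'm less comfortable about asking one synapse to show itself while the rest of the brain is running. Wherever a cell is also being inhibited, real excitation may never reach the detection limit. If that applies to this partner, I could work through several pulse patterns, see nothing, and wrongly strike it from the taste circuit.

So I won't call it nonfunctional on saline recordings alone. I'll start there, with four 5 s trains at 40 Hz. If the dendrites stay flat, I'll block inhibition for 15 minutes with 150 µM picrotoxin and 50 µM CGP54626, then image them again with the same trains and the drugs still on. I'll also try raising picrotoxin to 300 µM.

A disinhibited brain produces calcium events unprompted, so mated females without the CsChrimson driver must get the same baths. I'll accept only light-locked responses that they lack, and show the saline traces alongside.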